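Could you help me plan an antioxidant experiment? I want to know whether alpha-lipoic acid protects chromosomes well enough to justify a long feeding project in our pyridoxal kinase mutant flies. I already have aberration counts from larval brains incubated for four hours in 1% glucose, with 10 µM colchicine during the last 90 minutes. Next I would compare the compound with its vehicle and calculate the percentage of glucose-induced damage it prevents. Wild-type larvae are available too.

Your protection estimate rests on metaphases from the very brains that arrest poorly. With glucose, around 40% of mutant mitotic cells retain a spindle through that colchicine treatment, and some enter anaphase. Wild type and mutants without glucose arrest normally, so treating every dish alike may leave your key groups short of scorable cells.

1. Put 1.7 mM tyrosine in every dish from the outset, which should roughly halve the resistance. Dissolve it at 0.31 mg/mL in warm 0.7% NaCl, cool, and add fetal bovine serum to 10%.

2. Set up both genotypes with and without 1% glucose, each with compound or vehicle.

3. Confine 1 mM pyridoxal phosphate to a separate rescue control. It improves arrest too, but in the common medium it would suppress the damage you hope to prevent with lipoic acid.

4. Hold the brains in 2 mL at 25°C. After 2.5 hours, bring each dish to 10 µM colchicine. Begin hypotonic treatment and fixation 90 minutes later.

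5. Watch for anaphases, and immunostain parallel brains for tubulin to find the fraction of mitoses with spindles. Some will remain. Include the compound groups, since its effect on arrest is unknown.

6. Score toward 800 metaphases from eight or more brains per group, calculating 100 × aberrations / metaphases for each brain. If chromosomes are too shattered to count, use the percentage of cells with aberrations throughout.

7. Include glucose-treated mutants lacking tyrosine. Tyrosine does not appear to alter breakage, so your existing counts remain usable, but the evidence is slim enough to warrant this control.

8. For the mutant, subtract the mean frequency without glucose from that with glucose, separately for compound and vehicle. Percent protection is 100 × (1 − increase with compound / increase with vehicle). Judge it against the variation among brains before committing to the feeding project.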